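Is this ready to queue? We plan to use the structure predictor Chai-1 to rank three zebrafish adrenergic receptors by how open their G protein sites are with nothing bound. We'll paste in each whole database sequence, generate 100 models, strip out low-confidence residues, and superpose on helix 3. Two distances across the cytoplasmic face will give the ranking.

I'd question "nothing bound". You control which extra molecules go in, but the starting material may include something that does their job. Wherever that happens, the baseline is partly a treated sample. Microbiologists meet this when a protein digest in their broth ferries iron into bacteria, so cultures given no iron carrier grow as though they had one.

In a whole receptor sequence, the candidate is the disordered C-terminal tail. AlphaFold 3 can fold it back into the receptor's own G protein site, where it probably encourages an open arrangement. I can only suspect the same of Chai-1 and your fish receptors. If it does occur, your most open receptor might just be the one whose tail gets inserted most often, and your clean-up would erase the evidence while keeping the displaced helices.

So add a check before ranking anything. Inspect the unstripped models and count those with tail residues in the cavity. Next, shorten each input to finish just beyond helix 8 and predict another 100 models, making sure that this helix survives. Measure the same two distances in both sets. If the cavity narrows, the tail is implicated, and you should draw your provisional ranking from the shortened receptors.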